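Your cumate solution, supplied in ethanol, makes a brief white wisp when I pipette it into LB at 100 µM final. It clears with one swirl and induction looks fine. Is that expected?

Yes, that's expected. Cumate (cumic acid) is much less soluble in water than in ethanol, so a little precipitates where the concentrated stock first meets the LB. It redissolves as you mix, and 100 µM is comfortably below its solubility limit. Since the medium clears and induction works, your cells are getting the intended dose.

To minimize the wisp, add the stock to room-temperature or warm LB while swirling. Keep the final ethanol low (a 100 mM stock gives 0.1%), and add the same amount to uninduced controls. If crystals ever appear in the cold stock, warm and vortex it until clear before pipetting.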